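A yeast geneticist naturally assumes that when extra copies of a cloned gene cure a defect, more normal protein is responsible. Yet a clone can give the protein a short foreign tail, and rescue may depend on that altered end, for unknown reasons. The intact, untagged gene may do nothing.

An electrophysiologist can be misled in reverse. A light-driven ion pump expressed in frog egg cells may give no current with a tag directly on its C-terminus, possibly through obstruction or poor surface delivery. These cases share no proven mechanism, but in each a few added residues can change what a protein does.

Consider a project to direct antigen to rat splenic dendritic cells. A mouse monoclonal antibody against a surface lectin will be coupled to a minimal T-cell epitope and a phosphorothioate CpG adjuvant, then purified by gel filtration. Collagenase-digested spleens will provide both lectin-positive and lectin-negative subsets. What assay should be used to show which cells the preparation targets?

The protein here bears two additions, each offering charge or surface that the original lacked. As with the yeast tail, an activity that depends on them could be credited to the protein proper. As with the pump's tag, smallness is no protection. Bright staining might therefore be accepted as lectin targeting when much of it is independent of the lectin. Unlike tags, though, these cargoes are the purpose of the product and cannot just be discarded.

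In mice, a coupled minimal ovalbumin epitope binds dendritic cells even on ice, marking receptor-negative cells and escaping receptor blockade. Coupled CpG opens a further route. Whether this rat preparation behaves similarly must be tested. Stain both subsets below saturation with bare antibody, conjugate and a cargo-matched isotype. Fifteen minutes beforehand, add 100 µg/ml unlabelled antibody, 15 µM free peptide or 5 µM non-stimulatory phosphorothioate oligonucleotide, singly and combined, since one route can conceal another. If the peptide contributes, try a longer version or genetically fused antigen, and repeat the competition once CpG is attached.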